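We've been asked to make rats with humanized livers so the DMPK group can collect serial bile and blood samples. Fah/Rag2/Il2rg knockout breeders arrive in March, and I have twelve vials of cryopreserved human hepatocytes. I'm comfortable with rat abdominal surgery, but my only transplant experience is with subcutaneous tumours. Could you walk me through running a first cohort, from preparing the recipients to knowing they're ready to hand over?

I'd pilot eight to ten rats using retrorsine pretreatment, intrasplenic cells and fixed cycles of low and full dose NTBC. Base it on the rat protocol called survival-assured liver injury preconditioning (SALIC), because mouse withdrawal schedules can kill rats. Allow three months for breeding and about seven for repopulation.

Keep the colony behind a strict barrier on continuous NTBC, 5 mg/L in drinking water unless the supplier advises otherwise, including through pregnancy. Meanwhile, get the procedures approved and test one vial for attachment and viability, ideally above 80%. Give retrorsine about two weeks before transplanting at five to six weeks old, to stop host hepatocytes dividing. The usual rat dose is 30 mg/kg intraperitoneally, but check tolerance in your line and handle it as a carcinogen.

One week before surgery, start cycling NTBC at 0.2 mg/L for seven days, then 5 mg/L for four, and repeat throughout. Change the water by the calendar, since liver failure can precede much weight loss. Never extend the low phase because a rat looks well, as even nine-day phases can kill. Tolerance may differ in your colony, so rehearse several cycles in a few untransplanted rats first, checking ALT and AST. Check daily, restoring the full dose early for reduced eating or falling weight, and agree humane endpoints with your vet.

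Prepare 2.5 million viable cells per rat in 200 to 300 µL of cold medium, and use them within an hour or so. Under isoflurane with buprenorphine, expose the spleen through the left flank. Resuspend gently, inject over a minute or two through a 27G needle, and ligate the puncture site. Clumps and fast injection obstruct portal flow, and don't add Matrigel as you might for tumours. Portal vein injection, the SALIC route, also works but bleeds more readily.

Measure albumin monthly by human-specific ELISA. Around 1.5 to 2 mg/mL suggests roughly 30% repopulation, a good result in rats, but calibrate against FAH staining across several lobes. Hand over once they reach the agreed level with stable weight and near-normal bilirubin.

Ask DMPK now whether 30% is enough, since highly humanized mice are better if rat metabolism would confound them. Cannulate just before their study, and supply untransplanted controls with matched NTBC exposure.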